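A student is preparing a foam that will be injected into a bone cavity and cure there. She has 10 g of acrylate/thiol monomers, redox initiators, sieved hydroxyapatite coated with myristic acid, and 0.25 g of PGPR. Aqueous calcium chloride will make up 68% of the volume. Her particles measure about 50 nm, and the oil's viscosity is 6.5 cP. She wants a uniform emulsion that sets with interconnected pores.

Question 1. In what order should she combine the ingredients?

She should set aside 0.25 g of the thiol to dilute the PGPR, then disperse initiator and 8.5 wt% particles in the remaining monomers. She divides the water into thirds and incorporates two. The diluted PGPR goes in next, followed by the last third. Each portion is shaken in with 25-second bursts, because centrifugal mixing may not form this emulsion.

Question 2. Why should the PGPR go in neither first nor last?

Added first, it can keep a stable emulsion from forming, probably because it changes the particles' wettability. Added last, such a low dose may not penetrate their shells, leaving the pores closed. In between, most particles are thought to be anchored already, while the remaining water supplies fresh interface.

Question 3. How can she tell whether it worked?

She must find windows between pores in electron micrographs of fractured foam, since stability alone does not show openness. The mechanism is unproven and findings differ across laboratories, so she should include equally dosed batches with PGPR added first and last.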